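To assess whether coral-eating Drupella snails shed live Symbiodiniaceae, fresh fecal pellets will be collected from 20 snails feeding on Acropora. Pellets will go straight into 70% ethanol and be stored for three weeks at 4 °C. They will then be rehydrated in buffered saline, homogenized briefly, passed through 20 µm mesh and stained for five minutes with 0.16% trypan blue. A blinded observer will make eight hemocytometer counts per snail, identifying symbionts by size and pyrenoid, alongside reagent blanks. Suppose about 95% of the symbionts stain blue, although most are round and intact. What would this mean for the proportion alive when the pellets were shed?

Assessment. Trypan blue enters cells whose membranes no longer exclude it, regardless of when or how the damage occurred. Digestion by the snail could produce blue symbionts, but so could anything that opened their membranes between collection and counting. Here every pellet spends three weeks in 70% ethanol, which extracts membrane lipids and kills the cells. Rehydration cannot restore that barrier. A pellet full of living algae and a pellet full of dead ones would both be expected to stain almost completely.

The round, intact appearance does not argue for survival either. Symbiodiniaceae have a resistant wall, and ethanol fixes their contents, so outline and pyrenoid can persist after death. Nor can the unstained 5% be treated as survivors or as a minimum estimate. Survival through that storage is implausible, and uneven dye entry or faint staining against residual pigment explains them more readily.

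Other features of the method matter much less. Brief homogenization might damage some cells, and five minutes in 0.16% dye is an ordinary exposure, so neither compares with the effect of the preservative. The 20 µm mesh should pass single symbionts of roughly 10 µm, although it may retain clumps. Blinding, blanks and eight counts for each of 20 snails guard against observer bias, dye precipitate and sampling noise, but they only measure the staining of preserved cells more precisely.

The result would therefore say essentially nothing about the proportion alive at shedding, which could have been anywhere from none to nearly all. That conclusion is close to certain. The stored material can show that recognizable symbionts pass through the gut, and in what numbers.

Viability should be measured on new pellets kept in filtered seawater at ambient sea temperature and stained within about an hour, without fixation. Symbionts freshly isolated from the same Acropora should be processed alongside them, half untreated and half heat-killed, to establish that the dye separates living from dead cells in this material.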